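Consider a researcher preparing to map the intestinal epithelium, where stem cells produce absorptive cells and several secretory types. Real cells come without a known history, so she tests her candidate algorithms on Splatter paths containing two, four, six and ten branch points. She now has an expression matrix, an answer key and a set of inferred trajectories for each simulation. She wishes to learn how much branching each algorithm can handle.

Begin by measuring whether branches that are distant in the answer key are also distant in the data. Connect each cell to its nearest neighbours, count the connections between branches that share no branch point, and divide by all connections. Do this for normalized expression and for each embedding, allowing more dimensions for larger trees. Contact in every representation indicates a faulty simulation, whereas contact in just one indicates a faulty embedding.

The check is needed because Splatter never forces a new path away from existing ones. Each added fork gives another chance of an accidental shortcut, which some algorithms follow much more readily than others. An apparent limit on complexity may thus belong to the test data.

Next, chart the ratio against fork number, and compare accuracy with it among trees of equal size. Draw the main conclusions from sizes with few shortcuts. Then confirm them on equally well-separated trees from a different simulator, keeping cells per branch fixed.

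Neither the ratio nor any cutoff has been validated, so check your choice against embeddings coloured by true branch.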